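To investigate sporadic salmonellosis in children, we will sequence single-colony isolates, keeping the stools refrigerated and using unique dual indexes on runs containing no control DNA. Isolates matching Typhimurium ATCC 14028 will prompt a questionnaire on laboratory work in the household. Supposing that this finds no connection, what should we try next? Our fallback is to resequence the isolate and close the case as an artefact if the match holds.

Assessment: Stray control reads would be the obvious concern, but your runs contain none. The weakness is that the plan allows a familiar strain only two origins, both in laboratories. Eliminating one then seems to prove the other. Yet a widely distributed organism can also circulate outside, possibly escaping so often that its descendants never look very different.

The 14028 lineage does reach people outside laboratories. A child infected by food or an animal would give a negative questionnaire and a repeatable match, and be wrongly struck off.

Neither the match nor the missing laboratory link demonstrates contamination, and resequencing only reads the same isolate again. Instead, reculture the stored stool or preferably have a fresh one tested independently. Ask each handling laboratory whether and when it used 14028, inspect the assembly for engineered markers and acquired natural plasmids or prophages, and extend the interview to food and animals. Meanwhile, keep symptomatic children as provisional cases with the source unresolved.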